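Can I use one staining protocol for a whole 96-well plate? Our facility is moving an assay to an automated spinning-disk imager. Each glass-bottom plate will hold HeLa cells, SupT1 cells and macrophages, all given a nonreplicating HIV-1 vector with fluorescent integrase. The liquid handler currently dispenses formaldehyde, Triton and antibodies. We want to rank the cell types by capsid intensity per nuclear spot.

That program could end up ranking antibody access, because nuclear capsids are hidden under CPSF6 and cell types differ in what uncovers them. HeLa-derived cells need either PF74, which displaces CPSF6, or methanol. SupT1 cells, like primary CD4+ T cells, need both. Macrophages may show some signal untreated yet reveal more after an hour of 15 µM PF74.

Devote your first plate to crossing PF74 or DMSO with methanol or no methanol, for every cell type. Vary pulse length too, and keep the shortest that works.

For SupT1, start with 15 µM PF74 for 2 hours at 37°C and leave it in during attachment. Program 4% formaldehyde for 15 minutes, a wash, ice-cold methanol for 10 minutes, PBS, block and antibody. Don't count on Triton replacing methanol, and check that integrase fluorescence survives.

Have the software find 3D objects by integrase and normalize capsid intensity to glass-bound virions in matching DMSO wells. Export counts per nucleus for drug and DMSO, as some labs see PF74 erase spots and others don't. Reserve PF74-free wells for localization, integrity and DNA exposure, since it can drive complexes from speckles and open capsids, uncovering their DNA.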